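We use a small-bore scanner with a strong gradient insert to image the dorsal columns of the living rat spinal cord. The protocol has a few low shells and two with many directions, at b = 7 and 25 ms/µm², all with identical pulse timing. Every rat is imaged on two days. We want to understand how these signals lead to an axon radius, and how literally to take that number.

Suppose that extracellular signal has decayed and only water inside cylinders remains. For pulse duration δ ≫ r²/D₀, motion across a cylinder attenuates the signal by exp(−κr⁴). Here κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, and D₀ ≈ 2.5 µm²/ms. Motion along it contributes exp(−bD∥cos²θ), where D∥ is the axial diffusivity and θ the angle to the gradient.

Projecting onto spherical harmonics of orders zero and two gives the spherical mean and spherical variance. At high b,

SM ∝ exp(−κr⁴)/√b

SV ∝ exp(−κr⁴)·(2bD∥ − 3)/b^(3/2).

The omitted factors, including fiber alignment, are identical across shells. Defining y = √b·SM or y = b^(3/2)·SV/(2bD∥ − 3) and dividing the lower shell by the higher therefore leaves

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Both routes must return the same radius. A second compartment, however, can enter them unequally and do so every day, so repeatability cannot expose it. Round somas have no second-order signal, but real glial processes are imperfectly isotropic, and thick ones weigh heavily. They can inflate both radii, generally SM more, although the evidence comes from simulation.

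To test your cords, fit harmonics through order six with a Rician likelihood and normalize the two coefficient norms by the unweighted signal. Pool them within coherent segments to an SNR near 100, since crossings collapse SV. Simulate the remaining noise, which biases SV upward. Obtain D∥ from a standard-model fit at b ≤ 6, then calculate both radii.

Run paired tests per segment. For each rat, calculate Lin's concordance between profiles and its ratio to Pearson correlation. Both should approach their between-day values, without a systematic offset. Vary D∥, the more influential constant, and D₀ over plausible ranges, and plot any gap against dispersion. A surviving gap means reporting two effective MR radii that may include nonaxonal signal. Agreement supports the model without proving it.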